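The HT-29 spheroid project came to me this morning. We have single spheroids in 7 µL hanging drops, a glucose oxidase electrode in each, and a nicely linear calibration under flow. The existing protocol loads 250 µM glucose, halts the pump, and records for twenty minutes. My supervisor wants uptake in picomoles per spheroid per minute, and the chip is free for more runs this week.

Before dividing by that slope, I need to know where the enzyme's peroxide goes. It carries the signal, and without washout it may hold the current up while glucose disappears. My uptake would come out too low.

I'll repeat the protocol with an enzyme-free hydrogel electrode per drop and some empty drops, calibrating before and afterward. If the enzyme-free signal is minor and the empties read true once evaporation is counted, simple conversion will do.

If peroxide is substantial, twenty minutes probably won't separate its clearance from glucose loss. I'll need hours, plus drop heights to get V(t). Stopping flow on peroxide alone gives me the clearance constant kP. Then I'll subtract background and fit I·V/V0 = a·exp(−kP·t) + c·exp(−kt).

The sensor consumes glucose too. For a thin coating, its constant is roughly kE = S/(F·V0), using calibration slope S and Faraday's constant F. Uptake becomes (k − kE)·C0·V0·exp(−kt), where C0·V0 is the starting glucose amount.

That assumes mixed drops and first-order uptake. Support for the reconstruction is thin, so I'll check harvested drops with a glucose assay.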